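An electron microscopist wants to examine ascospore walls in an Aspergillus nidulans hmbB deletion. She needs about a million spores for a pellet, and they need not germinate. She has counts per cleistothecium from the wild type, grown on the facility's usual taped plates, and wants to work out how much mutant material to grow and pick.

The hmbB genotype changes the arithmetic. Bodies needed equal one million divided by spores per body. Taped or ordinary unsealed plates give around a hundred spores at best, implying ten thousand bodies. Better filling apparently requires intermediate aeration, so pour 40–45 mL per 9 cm dish, leave it unsealed and incubate dark at 37 °C. After four to six weeks, the few large perimeter bodies hold tens of thousands each, so dozens should suffice. Nearly all those spores will be dead, which could affect their appearance. Evidence is sparse, so count a pilot harvest first.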